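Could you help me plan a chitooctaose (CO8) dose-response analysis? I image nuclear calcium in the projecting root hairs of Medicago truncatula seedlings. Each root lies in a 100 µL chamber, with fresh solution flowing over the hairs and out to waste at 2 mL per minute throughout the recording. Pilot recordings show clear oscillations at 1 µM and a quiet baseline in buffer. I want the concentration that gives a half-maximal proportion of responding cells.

The first thing to settle is whether the cells see the concentration you prepare. In a standing bath, Medicago chitinases can consume around half the CO8 within 10 minutes. That calls for a 30-minute pretreatment with 1 mM acetazolamide, which then stays in during exposure. Your flow, however, delivers a chamber volume every three seconds, carrying secreted enzymes away and supplying the exposed hairs with intact CO8. The bath has no time to become depleted, so an ordinary dose series without inhibitor is appropriate.

1. Prepare tenfold dilutions from 0.1 nM to 10 µM in your imaging buffer, plus a buffer control. Allow at least 80 mL for each 40-minute exposure, with extra for priming the tubing.
2. Let each mounted seedling settle under flow, then record 10 minutes of baseline.
3. Switch to one concentration and record for 40 minutes at the same flow rate. Switch reservoirs for the controls as well, so that they experience the same disturbance.
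4. Use a fresh seedling for every recording, with several per dose, and randomize the order across days. Always image hairs in the same developmental zone.
5. Define a responding cell before scoring, for example as one with at least three spikes. Calculate the responding proportion for each root, and treat roots as your replicates.
6. Fit response = bottom + (top − bottom)/(1 + (EC50/dose)^h), where h describes steepness and dose is the reservoir concentration. Extend the range if either plateau is missing, and add doses near the midpoint if it is poorly defined.
7. Report the EC50 and its confidence interval, together with the scoring rule, chamber volume and flow rate.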